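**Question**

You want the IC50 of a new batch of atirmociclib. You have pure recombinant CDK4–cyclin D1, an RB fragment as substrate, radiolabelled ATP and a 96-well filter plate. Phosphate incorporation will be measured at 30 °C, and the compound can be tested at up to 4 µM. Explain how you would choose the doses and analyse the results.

**Model answer**

Attributing a treatment's whole effect to one target is unsafe when a neighbouring process can respond too. Iodide given repeatedly to remove peroxide from petals, for example, also raises their superoxide signal, for unknown reasons. In cells, micromolar atirmociclib lets some suppressed proliferation proteins partly return, probably by inhibiting other CDKs and holding cells in G2/M.

That requires other kinases and a cell cycle. This mixture contains one purified kinase, so neither is present.

I would therefore use threefold dilutions from 4 µM to below 0.1 nM, with vehicle and no-enzyme controls. I would measure initial rates in triplicate, fit an ordinary descending sigmoid, and report the IC50 with the ATP and enzyme concentrations.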